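In cells starved of cysteine and methionine, ISRIB completely blocks induction of an ATF4 5′UTR-luciferase reporter but only partly reduces endogenous ATF4 protein. Under endoplasmic reticulum (ER) stress, it blocks both. Validating the reporter against a Western blot under ER stress and then trusting it under starvation can therefore lead you to claim complete suppression when induced ATF4 remains.

The cause is unknown. Starvation induces the reporter more weakly than the ER stressor tunicamycin does, and one untested explanation is that this narrow range hides a residual response. Alternatively, each readout may be accurate for its own sample, with inhibition differing between sampling times or between reporter cells and ordinary cells.

In either case, blot endogenous ATF4 under starvation, in the cells and at the time you care about, and base protein claims on that blot. Blotting detects the residual ATF4, although its advantage over the reporter has not been established by a comparison in matched samples. Include tunicamycin with and without ISRIB. If that response is blocked, the compound is active, even when a band persists under starvation.

To rely on the reporter under starvation, check it first.

1. Prepare fed, starved and tunicamycin-treated (2 µg/ml) reporter cells, with and without 200 nM ISRIB, in triplicate.
2. Quantify luciferase and ATF4 protein together at your intended time.
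3. Confirm that ISRIB blocks both tunicamycin responses and that starvation induces both signals enough to distinguish partial from complete inhibition.
4. If these controls pass and both readouts show similar inhibition under starvation, use the reporter for that cell line, dose and time only. Otherwise, keep blotting.

The discrepancy is established for cysteine/methionine starvation in HEK293T cells with 200 nM ISRIB and one reporter design, comparing protein at 5 hours with luciferase at 7 hours. Do not assume that the readouts agree with other cells, doses, inhibitors or reporters, or with other ways of activating the starvation-sensing kinase GCN2.

The reporter correctly shows the block by 200 nM ISRIB in HEK293T cells treated with tunicamycin or an activator of the kinase HRI, where endogenous ATF4 is blocked too. It also suits a first-pass ER stress screen whose hits will be confirmed by blot. Use it for those purposes, but under starvation, blot for ATF4 before calling the block complete.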